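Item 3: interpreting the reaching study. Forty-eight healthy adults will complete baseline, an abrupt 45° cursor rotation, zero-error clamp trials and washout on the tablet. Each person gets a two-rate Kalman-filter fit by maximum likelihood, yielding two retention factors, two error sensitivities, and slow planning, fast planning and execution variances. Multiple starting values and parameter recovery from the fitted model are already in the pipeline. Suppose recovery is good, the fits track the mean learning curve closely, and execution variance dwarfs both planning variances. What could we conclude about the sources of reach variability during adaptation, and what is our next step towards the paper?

The three variances are quoted per trial, but they do not contribute to behaviour on equal terms. Execution noise appears once, whereas planning noise is carried forward. In the clamp, a state with retention 0.99 accumulates towards about fifty times its per-trial variance. A planning term twenty times smaller than execution could therefore matter as much over a long block.

What earns the label of execution noise? Anything independent from one reach to the next, including tablet error and planning fluctuations that leave no memory. Tablet error should be a fraction of a degree against a few degrees of ordinary scatter, so it is negligible.

Aiming is much larger. An abrupt 45° rotation is obvious, and people may try directions tens of degrees apart. Ten trials scattered by 20° contribute 4,000 squared degrees, more than 400 trials scattered by 3°. A model with constant variances could absorb that brief search into its execution term and attribute it to the whole session.

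Would the existing checks notice? Multiple starts deal with local optima, and good recovery shows that the parameters are separable when the model generates the data. Neither shows that people generate data that way. The mean curve helps little, since averaging 48 people shrinks independent scatter about sevenfold and can make erratic searches look like smooth learning.

So far, we could conclude only that this model assigns most newly arising variance to a term with no memory. That does not establish that movement execution dominates variability during adaptation.

The next step is to simulate each participant's full schedule from their fit and compare simulated with observed within-person variance and autocorrelation, processed identically, across baseline, early and late rotation, clamp and washout. If they agree, report the accumulated contribution of each component, describing execution as trial-independent noise. If the data show an early burst or correlations that the simulations miss, add an aiming or phase-dependent noise component and refit before writing any claim about sources.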